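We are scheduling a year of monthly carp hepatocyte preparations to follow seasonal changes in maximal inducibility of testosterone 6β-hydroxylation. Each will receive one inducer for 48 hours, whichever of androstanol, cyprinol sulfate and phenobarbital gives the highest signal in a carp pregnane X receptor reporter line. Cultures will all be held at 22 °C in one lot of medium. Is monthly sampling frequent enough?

Drifting culture conditions are what most reviewers would query, and your fixed temperature and medium lot address that.

Before settling the calendar, notice that the entire year rests on a contest held in substitute cells. Such a contest rewards whatever works best there, and cannot penalise a compound for being rapidly eliminated by the tissue you actually study.

Your reporter may well select the steroid or the bile salt, both of which a liver cell might remove. If it does, inducibility could look small and flat all year, however often you sampled. There is reason to suspect this from zebrafish hepatocytes, where cyprinol sulfate hardly induces and millimolar phenobarbital achieves roughly twofold the activity of androstanol, the better reporter agonist. This happens without the constitutive androstane receptor, which fish lack. Clearance is only a proposed explanation, and carp may behave differently.

I would therefore put a pilot ahead of the first sampling date. Treat the reporter as a guide to concentration ranges, leaving the size of the response open. Give carp hepatocytes from several fish a full 48-hour series of each compound, including phenobarbital up to about 3 mM, and verify that the cells stay healthy. Estimate each maximum separately from its half-maximal concentration. Where a strong reporter agonist disappoints, compare a single dose with replenished medium, which should help if the compound is being lost. Commit to the inducer with the largest dependable hepatocyte response, and use that response and its scatter between fish to decide what monthly sampling can resolve.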